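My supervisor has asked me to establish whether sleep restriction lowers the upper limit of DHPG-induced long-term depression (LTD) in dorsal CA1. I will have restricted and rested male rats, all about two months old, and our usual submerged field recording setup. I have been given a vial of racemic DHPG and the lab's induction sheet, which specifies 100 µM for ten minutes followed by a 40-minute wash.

I cannot get an upper limit from that sheet. Half-maximal LTD takes about 120 µM in dorsal tissue, versus about 70 µM in ventral, so I would be measuring halfway up the curve. Less depression there might only mean lower sensitivity. Even doubling the dose would leave me short.

I therefore need 1 mM, plus 3 mM to see whether the response has levelled off. Other slices will get vehicle, 10, 30, 100 or 300 µM, all cut alike from the dorsal end. For 1 mM, I will dissolve 3.7 mg freshly in 20 mL of saline and check the pH.

My readout will be the percentage fall in the gradient of field EPSP slope against fibre volley amplitude. I will fit LTD = maximum × C^h / (EC50^h + C^h), with C as concentration and h unconstrained, then compare maxima and EC50 values by separate extra sum-of-squares F tests.

Support for these doses is slim, so my own plateau must be convincing. I also need steady volleys and an mGlu1 plus mGlu5 antagonist control at the top doses.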